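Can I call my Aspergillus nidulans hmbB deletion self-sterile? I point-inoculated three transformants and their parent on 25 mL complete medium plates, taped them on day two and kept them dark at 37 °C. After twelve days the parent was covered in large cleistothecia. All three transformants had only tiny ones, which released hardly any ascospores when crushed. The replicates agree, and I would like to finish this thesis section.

Repeat the selfing on 40–45 mL of complete medium per 9 cm dish, with the lids on but never sealed. Strains lacking hmbB make tiny, nearly barren bodies on both taped and ordinary unsealed plates, yet form a few of around 200 µm on deep, unsealed agar. They seem to need intermediate oxygen restriction. Your parent fruits either way, so it could not warn you.

Leave the colonies free edges, match veA backgrounds, and incubate dark at 37 °C outside any airtight box. Run taped and ordinary unsealed plates alongside.

Harvest separate plates at two, four and six weeks, searching the colony perimeter. Record how common large and miniature bodies are, then clean, measure and individually crush at least ten, keeping the classes apart. Expect yield to rise about tenfold per fortnight while viability falls from about 1% to nothing. Plate at least 100,000 spores and calculate percentage viability as 100 × colonies / spores plated.

The evidence is limited and oxygen's role is inferred, so let your comparison plates decide the wording.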